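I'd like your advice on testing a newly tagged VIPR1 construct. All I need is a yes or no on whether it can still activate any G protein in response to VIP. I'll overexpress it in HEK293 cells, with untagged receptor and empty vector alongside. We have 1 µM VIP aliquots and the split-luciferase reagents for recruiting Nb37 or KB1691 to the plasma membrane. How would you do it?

Most people would worry about mistaking a failed assay for a dead construct, but your untagged receptor covers that. The subtler issue is a marker that answers to more than its nominal target, as when the macrophage stain CD115 also labels apparent dendritic cells in the mouse abdomen and pads the count.

Such sharing misleads when the conclusion depends on who supplied the signal. With VIPR1, both sensors report Gq/11 as well as Gs, so measuring Gs alone calls for the inhibitor YM-254890. You are asking about any G protein, however, and either family earns a yes.

Go ahead with KB1691 and no inhibitor. Take five minutes of baseline, add VIP or vehicle, and follow the luminescence for 30 minutes. A reproducible VIP response above that of the empty-vector cells shows that your tagged receptor activates G proteins.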